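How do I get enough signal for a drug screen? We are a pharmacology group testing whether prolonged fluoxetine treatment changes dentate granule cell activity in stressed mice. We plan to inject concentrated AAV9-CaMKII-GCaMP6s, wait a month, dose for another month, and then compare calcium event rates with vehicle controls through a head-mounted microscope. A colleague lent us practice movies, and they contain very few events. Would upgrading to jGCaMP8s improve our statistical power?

Each flash comes from a calcium-binding protein working inside the neuron, and that protein can change how the neuron fires. Abundant GCaMP6s in granule cells can make mice epileptic, and jGCaMP8s may be worse. Your endpoint lands in the usual seizure period, 6–8 weeks after injection, so you could be measuring fluoxetine's effect on an epileptic circuit, even with vehicle controls.

Move to GCaMP6f, which carries far less risk, and tolerate fewer detected events. Select the most dilute usable preparation in a full-length implanted pilot. Published support is slim, so verify with weekly video-EEG.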